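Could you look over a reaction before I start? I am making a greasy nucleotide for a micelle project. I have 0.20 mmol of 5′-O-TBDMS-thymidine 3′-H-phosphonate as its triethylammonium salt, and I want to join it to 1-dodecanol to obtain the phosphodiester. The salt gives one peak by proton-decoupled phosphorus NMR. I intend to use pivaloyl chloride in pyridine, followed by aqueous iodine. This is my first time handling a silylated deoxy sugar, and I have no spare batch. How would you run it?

Your pyridine procedure suits this compound. The solvent causes trouble when the H-phosphonate is attached to the anomeric position of a reactive sugar. There, pyridine can displace the activated phosphorus group and form an N-glycosyl pyridinium salt, which is a reason to use 2,6-lutidine. Your phosphorus is on the 3′ oxygen, and the anomeric carbon carries thymine. There is no anomeric phosphorus group to lose, so go ahead as follows.

1. Evaporate the salt twice from anhydrous pyridine, because residual water consumes the activator.
2. Redissolve it in about 2 mL of anhydrous pyridine under argon, and add dry dodecanol (0.30 mmol).
3. Introduce pivaloyl chloride (0.50 mmol) dropwise while stirring at room temperature.
4. Check by TLC or ³¹P NMR after five to ten minutes. The H-phosphonate diester normally gives two close phosphorus peaks because it is a pair of diastereomers. Move on when the starting salt is gone, as standing with excess activator invites side reactions.
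5. Add iodine (0.30 mmol) in 2 mL of 98:2 pyridine/water and stir for about fifteen minutes. Check that the intermediate has disappeared.
6. Discharge the remaining iodine with aqueous sodium thiosulfate. Extract into chloroform and wash with triethylammonium bicarbonate buffer, swirling gently because your product may form emulsions.
7. Concentrate the organic layer and remove residual pyridine by evaporation with toluene.
8. Purify on silica with increasing methanol in chloroform containing 1% triethylamine. Wash the pooled product with the buffer and dry it to obtain the triethylammonium salt.

The finished material should show a single phosphorus resonance at or slightly below 0 ppm, with no large one-bond P–H splitting. Use the proton spectrum to confirm that thymine, the silyl group and the dodecyl chain are all present, and check the mass. You should be able to finish both reactions in one morning.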